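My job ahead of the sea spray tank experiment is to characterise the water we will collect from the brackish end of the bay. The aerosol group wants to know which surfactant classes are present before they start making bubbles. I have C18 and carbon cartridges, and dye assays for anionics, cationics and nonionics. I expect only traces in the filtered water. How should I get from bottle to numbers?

Above all, I must dry and assay the two cartridge eluates separately, and only add the numbers afterwards. One vial would halve my assays, but in an estuarine water that shortcut is known to lower all three readings, sometimes leaving no cationic signal. Our bay may do the same, and I could wrongly tell the aerosol group that a class is missing.

I will run the water through C18, collect it, and then run it through carbon. This is slower than stacking with carbon first, but it gives higher seawater readings. I will try 8 mL of acetonitrile per cartridge, which suits standards, although the whole sequence has yet to be validated in seawater.

Each dried eluate gets about 4 mL of water. From each I need 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. After subtracting matching blanks, I will total each class, marking cationics as "at least" if anionics show up. That means labelling two vials and six assay tubes for every bottle.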